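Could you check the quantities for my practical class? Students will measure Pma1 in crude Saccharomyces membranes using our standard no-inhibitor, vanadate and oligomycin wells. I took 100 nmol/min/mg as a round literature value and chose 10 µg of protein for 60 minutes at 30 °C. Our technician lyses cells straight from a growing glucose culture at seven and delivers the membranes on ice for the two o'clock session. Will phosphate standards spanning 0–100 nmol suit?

The usual way to size an assay is to multiply a published activity by protein and time, and its weakness is that it ignores handling losses. Those matter when cells have been starved of glucose, costing about 80% of Pma1 activity, or membranes have been stored frozen, costing about half. Together they can leave only background.

Your membranes go from growing cells to the students within the day, so neither loss applies. Keep your plan.

1. Expect about 100 nmol/min/mg × 0.010 mg × 60 minutes, or 60 nmol, from Pma1. Your standards cover that with room for ordinary background.

2. Include several standards below 10 nmol for the inhibited wells, plus a blank without membranes.

3. Run your three conditions in replicate, with vanadate at 400 µM and oligomycin at 40 µM.

4. Have students subtract the oligomycin-sensitive rate from the vanadate-sensitive rate as usual.

Strains differ, so dilute and repeat the color reaction for anything above the top standard. You have no reason to add protein or lengthen the session.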